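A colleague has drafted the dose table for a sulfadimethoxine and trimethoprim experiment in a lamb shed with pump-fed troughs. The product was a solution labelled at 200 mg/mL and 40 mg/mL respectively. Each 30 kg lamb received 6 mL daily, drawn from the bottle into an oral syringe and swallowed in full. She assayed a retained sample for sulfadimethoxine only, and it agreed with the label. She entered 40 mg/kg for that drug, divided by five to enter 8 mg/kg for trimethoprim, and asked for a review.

Her table is correct. Inferring one ingredient from its partner becomes unreliable when a product is made into an aqueous stock and sent through a pump and water lines. There the less soluble drug can be lost, probably as a precipitate, so that very little trimethoprim reaches the drinker even when sulfadimethoxine is near target. Such a design calls for a separate trough assay of each drug.

These lambs, however, were dosed by syringe straight from the bottle. The medicine never entered a stock tank or the shed's plumbing, so the labelled ratio applies and no additional assay is needed.

The usual calculation is concentration times volume divided by body weight. For sulfadimethoxine, 200 × 6 ÷ 30 gives 40 mg/kg per day. For trimethoprim, 40 × 6 ÷ 30 gives 8 mg/kg per day, matching her division by five.

The figures can go forward as administered doses. Any later claim about systemic effects would be a separate question, since little oral trimethoprim reaches the blood of weaned lambs.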